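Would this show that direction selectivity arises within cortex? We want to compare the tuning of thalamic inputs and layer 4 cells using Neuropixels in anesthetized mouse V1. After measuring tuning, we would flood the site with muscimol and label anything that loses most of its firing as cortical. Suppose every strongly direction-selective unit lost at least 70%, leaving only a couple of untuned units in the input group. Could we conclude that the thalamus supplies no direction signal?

Reclassify the units by waveform, firing relative to their neighbors and thalamic silencing before drawing that conclusion. A large cortical dose of muscimol takes away roughly 80% of average thalamocortical axon firing in this preparation. Your rule could therefore move tuned inputs into the cortical group and create the very result you describe. Other labs' results are mixed, so measure the loss in your own sessions.

1. Preserve small, multipeaked and spatially extended clusters that meet your quality standards. For each, average as many as 50,000 spikes, correct for sampling offsets between channels and view the result clipped at 5 µV. Mark those with a second peak exceeding 1 ms across more than 10 Neuropixels 1.0 channels.

2. Collect tuning and baseline rates, preferably including a vehicle injection. Deliver 100 nL of 2.5 mM muscimol close to the probe. Give it about 5 minutes, and dose again if cortical neurons are still firing.

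3. Set each marked unit beside the surrounding somatic units. If they are nearly mute and it keeps spiking, it is a putative axon, even after a 70% loss. If it holds its full rate while they stop, it also qualifies, and the drop is not occurring in your hands. When both groups fall silent or both remain active, the test tells you nothing, and you should reexamine dose and spread.

4. Test the origin directly, since single axons and neurons can respond similarly to muscimol. Before cortical activity returns, inject 100 nL of 100 µM tetrodotoxin into the dorsal lateral geniculate. Losing virtually all the residual firing supports thalamic origin. Continued firing suggests a different source or an off-target injection.

Then compute direction selectivity from the pre-drug responses of the regrouped units. If confirmed axons are tuned, report that a direction signal is already present in the input.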